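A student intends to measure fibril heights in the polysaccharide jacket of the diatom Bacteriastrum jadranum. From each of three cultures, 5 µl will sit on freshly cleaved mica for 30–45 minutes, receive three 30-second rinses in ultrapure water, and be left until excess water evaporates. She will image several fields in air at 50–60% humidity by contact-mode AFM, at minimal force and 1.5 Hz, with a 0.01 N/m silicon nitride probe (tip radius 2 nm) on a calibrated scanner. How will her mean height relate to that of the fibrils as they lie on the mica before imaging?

Contact-mode AFM holds cantilever deflection constant while the scanner follows the surface. A fibril's height is the vertical step from the adjacent mica to its crest. The finite tip radius broadens the fibril laterally but does not inflate that step, and freshly cleaved mica provides an atomically flat baseline.

Because the tip stays in contact, it could in principle drag or tear the fibrils. That would require them to be loosely attached or soft enough to yield, as a swollen gel in water would be. Here, rinsing removes loose material, and evaporation draws the remaining fibrils onto the mica, where they adhere along their length and become much firmer. The applied load is also tiny: deflecting a 0.01 N/m cantilever by 10 nm gives only 0.1 nN. Capillary adhesion in humid air adds more, but the sharp tip limits this to roughly 1–2 nN. Such a load may indent a fibril slightly, perhaps by a few tenths of a nanometre at most, but is unlikely to sweep an adhered network aside. Substantial dragging would also be evident as streaks or broken strands along the scan direction.

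Her mean height should therefore be close to that of the fibrils lying on the mica before imaging, with any small bias tending downwards. Several fields from each of three cultures should give a representative value for these deposited, air-dried fibrils.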